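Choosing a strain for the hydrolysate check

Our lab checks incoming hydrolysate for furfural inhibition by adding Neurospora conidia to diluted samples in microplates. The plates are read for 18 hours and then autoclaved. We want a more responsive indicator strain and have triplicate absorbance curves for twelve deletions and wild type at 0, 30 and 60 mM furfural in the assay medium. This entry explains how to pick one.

These curves arise as conidia germinate and build their first submerged biomass. They can miss sensitivity that appears during days of growth on agar, which matters when the goal is to find tolerance genes. Our indicator, however, spends its entire working life in an 18-hour liquid assay. The curves measure exactly the behavior we need, so choose directly from them.

1. Subtract matched blanks and each well's first reading, because medium color and inoculum contribute absorbance.

2. Compute inhibition as 1 − treated/untreated final absorbance at both doses. This accounts for each strain's ordinary growth.

3. Subtract untreated from treated time to detectable growth. Report this delay separately, because it can change while the endpoint does not.

4. Shortlist strains whose response reproducibly exceeds wild-type variation and whose untreated growth is dependable, since a weak control makes ratios noisy.

5. Set the others aside without agar testing. A defect visible only in colonies would not make a better indicator.

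6. Try the best candidate in furfural-spiked hydrolysate, because the available carbon can alter tolerance.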